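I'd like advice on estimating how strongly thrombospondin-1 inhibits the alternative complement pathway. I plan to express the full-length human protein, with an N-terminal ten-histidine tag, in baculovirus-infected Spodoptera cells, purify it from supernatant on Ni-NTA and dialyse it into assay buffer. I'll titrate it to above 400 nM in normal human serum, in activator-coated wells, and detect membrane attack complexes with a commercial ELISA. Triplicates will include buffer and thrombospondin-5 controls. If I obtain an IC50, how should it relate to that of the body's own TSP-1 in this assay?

Insect cells can secrete folded, trimeric TSP-1, so the recombinant protein should retain its binding activities. Could the histidine tag add inhibition of its own? The obvious route is sequestering the magnesium that the alternative pathway convertase needs. However, 400 nM trimer carries only 1.2 µM tag, against roughly millimolar magnesium, which histidine binds weakly. The tag is also tiny beside a subunit of roughly 150 kDa, so obstruction is unlikely, and dialysis removes the imidazole. If your thrombospondin-5 is similarly tagged, it will check this as well.

Expect your IC50 to be a reasonable estimate for native TSP-1 at the same serum dilution, provided you express both concentrations consistently as trimer or subunit.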